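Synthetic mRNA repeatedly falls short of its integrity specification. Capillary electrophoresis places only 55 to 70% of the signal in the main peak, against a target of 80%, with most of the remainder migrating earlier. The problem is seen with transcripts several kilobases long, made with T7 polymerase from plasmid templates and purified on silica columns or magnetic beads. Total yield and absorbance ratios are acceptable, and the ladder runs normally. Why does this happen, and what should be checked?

The early signal is most likely shorter RNA from hydrolysis or incomplete transcription. Both increase with length, and neither shows in yield or absorbance ratios. Columns and beads retain long fragments along with full-length product.

Check these in order:

- Hydrolysis during synthesis gives a broad shoulder that grows with time, promoted by magnesium and heat. Shorten incubation to 1 to 2 hours, titrate magnesium against total NTPs, and add EDTA before any heating.
- Premature termination gives short products from the outset, often as reproducible peaks. Try 30 °C and fresh NTPs, and recode any consistent stop site.
- Poor templates contribute nicks or RNase A. Start from mostly supercoiled plasmid, treat with proteinase K after linearization, repurify and include RNase inhibitor.
- Handling can damage good RNA, even when the ladder looks normal. Avoid vigorous mixing and repeated thawing, and limit denaturation to about 2 minutes at 70 °C.

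The quickest test is to sample one reaction into EDTA at 15, 60 and 120 minutes, then after DNase and purification. Desalt and run these beside a known intact RNA of similar length. Poor integrity from the start implicates termination or template, a later drop identifies the damaging step, and a poor reference implicates the assay.

If optimization falls short, oligo(dT) purification removes truncations lacking an encoded poly(A) tail. Preparative reversed-phase HPLC is the next option.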